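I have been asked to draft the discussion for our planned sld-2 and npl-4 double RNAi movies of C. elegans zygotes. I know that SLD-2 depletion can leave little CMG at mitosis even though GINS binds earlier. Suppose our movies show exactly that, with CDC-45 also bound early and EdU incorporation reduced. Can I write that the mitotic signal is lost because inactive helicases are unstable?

No, that would promote one possibility to a fact. Inactive CMG might fall apart, but fewer complete helicases might form in the first place, and these movies would fit both.

I can say plainly that SLD-2 activates CMG after GINS and CDC-45 recruitment. Without it, chromosomes decondense late, carry GINS meanwhile, and make less DNA. Their later lack of GINS therefore does not establish an assembly role.

I will show early and mitotic frames from the same embryos, conclude that activation is defective, and offer both explanations for the loss as possibilities.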